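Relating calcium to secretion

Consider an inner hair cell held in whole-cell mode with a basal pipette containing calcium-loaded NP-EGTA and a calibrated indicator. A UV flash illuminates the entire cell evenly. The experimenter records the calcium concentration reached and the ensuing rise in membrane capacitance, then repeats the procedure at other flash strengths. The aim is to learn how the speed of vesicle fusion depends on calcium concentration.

The flash covers the whole cell, so calcium rises everywhere together and no travel time is being measured. When calcium is timed as it spreads from a small spot, a pipette can slow and skew its progress, probably by supplying fresh chelator, and intact cells loaded with AM esters are needed. Here, whole-cell recording is the right choice, since capacitance requires electrical access and the calcium level is measured directly. Keep the pipette attached, fit an exponential to the fast capacitance rise, and plot its rate constant against postflash calcium concentration.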